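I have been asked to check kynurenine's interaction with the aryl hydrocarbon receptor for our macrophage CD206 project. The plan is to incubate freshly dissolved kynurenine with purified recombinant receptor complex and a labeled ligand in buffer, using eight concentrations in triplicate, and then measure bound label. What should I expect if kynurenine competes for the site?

I am about to attribute an effect to a metabolite because it is the thing I added. That can mislead when the system turns it into something else. In macrophages, the CD206 rise over nine or ten days likely comes from quinolinate that they make, which is why receptor claims there must wait for an enzyme block and a bypass with the product.

But that conversion needs kynurenine 3-monooxygenase, kynureninase and 3-hydroxyanthranilate dioxygenase. My tubes will contain purified receptor complex and buffer, with none of those enzymes, so macrophage metabolism cannot enter into this result.

If kynurenine competes, bound label should fall as its concentration rises. I will run the standard assay with total and nonspecific binding controls, fit the displacement curve, and report it as a binding measurement.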